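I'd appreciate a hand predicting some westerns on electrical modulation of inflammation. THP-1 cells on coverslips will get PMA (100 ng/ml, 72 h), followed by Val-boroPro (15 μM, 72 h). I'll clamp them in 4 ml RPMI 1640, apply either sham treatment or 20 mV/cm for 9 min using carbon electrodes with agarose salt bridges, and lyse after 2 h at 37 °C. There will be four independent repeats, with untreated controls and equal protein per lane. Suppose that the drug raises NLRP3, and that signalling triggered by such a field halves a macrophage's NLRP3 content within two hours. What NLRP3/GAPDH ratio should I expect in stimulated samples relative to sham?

Let's follow NLRP3 from coverslip to band. Val-boroPro can trigger pyroptosis in THP-1 cells through CARD8, so over 72 hours we may lose many cells, along with their protein, into the medium. That happens before we assign sham or field, however. It lowers the yield in both arms, and we are comparing the same surviving population.

Next we ask whether the field could kill cells and mimic suppression. Across a cell roughly 20 μm wide, 20 mV/cm gives about 0.04 mV, thousands of times below what electroporation needs. Heating is negligible, and the salt bridges keep electrode products away for those nine minutes. Even if a few cells detach, they take their GAPDH with them, so we would need substantial selective loss of NLRP3-rich cells to move the ratio. That is unlikely here.

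We then wait two hours, matching the time assumed for halving, and lyse. With the same extraction in both arms and GAPDH steady, equal loading preserves the change per cell.

We should therefore expect NLRP3/GAPDH at about 0.5 of sham, provided the bands are unsaturated. Whether that returns it to the untreated level depends on how far the drug raised it.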